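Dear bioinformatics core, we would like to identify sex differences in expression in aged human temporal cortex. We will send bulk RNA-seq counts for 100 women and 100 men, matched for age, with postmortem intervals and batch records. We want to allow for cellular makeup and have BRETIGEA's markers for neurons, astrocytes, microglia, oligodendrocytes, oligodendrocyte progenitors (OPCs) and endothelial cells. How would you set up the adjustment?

Dear colleagues, women's longer lives would ordinarily raise a question of confounding, but your age matching answers it.

The open decision is which ready-made signatures to trust as stand-ins for things you haven't counted. If one quantity drives a group of readouts, they should be high in the same samples and low in the same samples. Scoring programs assume this, and they hand back values whether or not it is true.

For your tissue, the assumption is reasonable for five signatures, whose genes have median correlations of roughly 0.4–0.8. It is poor for OPCs, at roughly 0.1, and one handful of OPC genes gives a different estimate from another. No explanation has been established. We can't say how much that term would move your results, or in which direction, but it would give false assurance that a sex difference was unrelated to progenitor numbers.

We suggest adjusting for the other five types, subject to two checks that we will run on all six. We will measure the median pairwise correlation among each type's top 100 markers across your samples. We will also recompute composition 100 times from random subsets, taking 50 of the top 500 markers, or 25 of the top 250 for OPCs, and compare the runs. Any type with discordant markers and unrepeatable estimates will be left out. Assuming that only OPCs fail, we will fit expression with no prior covariate correction against sex, age, batch, RNA integrity and the five remaining SVD scores.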